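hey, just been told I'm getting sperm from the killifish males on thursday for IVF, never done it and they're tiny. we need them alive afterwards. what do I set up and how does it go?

You can strip them alive under anaesthetic, but expect a microlitre or less each. Get someone experienced to take you through a spare male before Thursday, and check your approved protocol for the species. I'm assuming turquoise killifish.

Separate the males from females a couple of days ahead and skip Thursday's morning feed. Set up a dissecting scope, a damp sponge with a slit, tissues, smooth forceps, 10 µL capillaries, an aerated recovery tank and buffered MS-222, starting around 150 to 200 mg/L. Have tubes on ice with 10 to 20 µL of your lab's extender, typically a Hanks' type saline. Check that it holds sperm still and that they activate afterwards, as killifish species differ.

Anaesthetise one male until he stops responding, rinse him and put him belly up in the sponge. Blot the vent dry, since water or urine can activate sperm early. Stroke the flanks gently towards the vent, catch the cloudy droplet in the capillary and expel it into extender. Aim to have him in recovery within a minute, and rest him for two weeks.

If nothing comes after two or three strokes, move on rather than squeezing harder, so book spare males. Collect eggs last into a dry dish, mix in sperm, add activating solution, and top up after a few minutes.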